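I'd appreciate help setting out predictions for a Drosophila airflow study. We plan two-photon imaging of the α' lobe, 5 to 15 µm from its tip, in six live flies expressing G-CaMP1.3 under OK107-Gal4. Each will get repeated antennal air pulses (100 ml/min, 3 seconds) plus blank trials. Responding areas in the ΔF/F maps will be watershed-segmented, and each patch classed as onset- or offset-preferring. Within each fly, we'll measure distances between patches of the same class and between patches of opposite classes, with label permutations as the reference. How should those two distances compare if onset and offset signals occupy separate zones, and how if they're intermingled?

If onset and offset signals occupy separate zones, same-class distances should be shorter on average than opposite-class distances, with the difference exceeding that in nearly all label permutations. If they are randomly intermingled, the two should be about equal.

With separate zones, same-class pairs mostly lie within one territory, while opposite-class pairs must span a boundary. With intermingling, a patch's class says nothing about its position, so shuffling labels changes little. Because the permutations preserve patch positions and class counts, they account for the lobe's shape and any excess of one class.

Watershed segmentation can split one responding spot into adjacent patches of the same class. This would strongly affect nearest-neighbour distances, but occasional splits contribute few of the total pairs, so use the mean over all pairs.

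Calculate the opposite-class minus same-class distance for each fly, and treat the six flies as your replicates. Separate zones predict substantial positive values across animals, while intermingling predicts values close to zero.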